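Until enough time has passed, a slow response and an absent one give the same reading. Plant scientists meet this when making the bioplastic PHB in leaves. Fluorescent reporters peak three to five days after gene delivery, but the polymer seems to build far more gradually, and is harvested on day thirteen after a repeat delivery. Evidence that a construct is expressed does not show that its consequences have arrived.

**Exercise**

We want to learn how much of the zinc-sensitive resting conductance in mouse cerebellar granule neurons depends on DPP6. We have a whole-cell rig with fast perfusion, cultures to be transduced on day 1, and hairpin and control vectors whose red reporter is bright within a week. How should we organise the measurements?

**Solution**

The only clock on offer is an expression marker. Following it would catch any slower outcome unfinished. Red fluorescence matches the leaf reporter and lost conductance matches the polymer, so recording at one week would probably understate dependence on DPP6, even with age-matched controls.

The leaves cannot tell us how long to wait, or justify a second transduction. The guidance, from one laboratory, is that these neurons are electrically immature at days 8–10 and respond much more to DPP6 knockdown after stabilising at about two weeks. Book days 14–18 from plating. Verify repetitive firing and stable resting properties in controls, then alternate groups, measuring conductance with small voltage steps near rest before and during zinc.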